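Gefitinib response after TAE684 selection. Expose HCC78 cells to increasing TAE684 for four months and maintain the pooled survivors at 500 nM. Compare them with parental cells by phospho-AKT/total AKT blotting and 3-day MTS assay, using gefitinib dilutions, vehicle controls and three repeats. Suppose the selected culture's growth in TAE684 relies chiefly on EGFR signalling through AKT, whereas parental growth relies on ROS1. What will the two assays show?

The phospho-AKT/total AKT ratio reports pathway activity, while MTS reports the metabolic activity of viable cells. Both average over the culture, so the pool could conceal clones with other resistance mechanisms. However, these would have to supply much of the growth to change the outcome, and growth here relies chiefly on EGFR. A minority would merely leave some residual signal.

With TAE684 still present, gefitinib should lower both the AKT ratio and the MTS signal of the selected culture in a dose-dependent way. Parental cells, sustained by ROS1, should retain most of their phospho-AKT and growth at those doses, giving a clearly higher gefitinib IC50, if one is reached.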